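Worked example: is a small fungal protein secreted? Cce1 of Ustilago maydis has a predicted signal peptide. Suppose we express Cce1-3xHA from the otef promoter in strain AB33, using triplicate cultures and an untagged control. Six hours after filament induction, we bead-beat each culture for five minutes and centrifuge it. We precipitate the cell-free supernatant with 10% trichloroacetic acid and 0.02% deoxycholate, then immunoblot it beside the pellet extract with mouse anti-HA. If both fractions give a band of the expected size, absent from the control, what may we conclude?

A supernatant reports secretion only if the cells remain intact until they are separated from the medium. Here the whole culture is bead-beaten first. Five minutes of beating is a standard way to break fungal cells, and it releases soluble cytoplasmic proteins along with contents of the endoplasmic reticulum and Golgi. Centrifugation then removes debris and surviving cells, leaving a supernatant that is cell-free but consists of medium mixed with lysate.

This contamination is likely to be large. Cce1 expressed from the strong otef promoter will be present inside the cells whether or not it is ever exported. Even modest breakage could give a visible band, and this treatment should break a substantial fraction of the filaments. Trichloroacetic acid and deoxycholate then concentrate released and secreted protein alike. The pellet can also be positive in either case, because it retains unbroken cells and protein associated with membranes or walls.

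The remaining evidence cannot distinguish these origins. The untagged control establishes that the band depends on the tagged construct, but says nothing about its location before beating. Even a size consistent with signal peptide cleavage would not establish export, since cleavage occurs on entry into the endoplasmic reticulum. A protein retained in the cell could give the same two bands in all three cultures.

The supported conclusion is that Cce1-3xHA is expressed at about the expected size. Secretion remains plausible from the signal peptide, but has not been demonstrated. To test it, the intact culture should be gently centrifuged first, and the medium removed, filtered through a low-binding membrane and precipitated. Only the washed cell pellet should be bead-beaten. Both fractions should then be probed for HA and for an abundant intracellular protein such as actin or tubulin. Cce1 in the medium, with that lysis marker absent at a sensitivity sufficient to detect comparable leakage, would support secretion.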